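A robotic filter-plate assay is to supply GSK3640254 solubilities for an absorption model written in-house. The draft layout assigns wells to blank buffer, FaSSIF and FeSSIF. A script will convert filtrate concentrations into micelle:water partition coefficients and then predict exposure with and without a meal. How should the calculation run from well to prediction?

Fit to wells supplemented with oleic acid and cholesterol, using 0.53 and 0.027 mg/mL in FaSSIF (pH 6.5), and 6.5 and 0.72 mg/mL in FeSSIF (about pH 5). Filter after 24 hours at 37 °C.

Each filtrate holds free and micellar drug, so

S = Sn + Si + r(Kn × Sn + Ki × Si),

where Sn and Si are the neutral and ionized aqueous solubilities at that pH, and r is the molar ratio of micellar bile salt to water. The supplemented pair supplies two equations. Fit Kn and Ki to those alone, then compare calculated and measured fasted S.

No term describes lipid composition, so the coefficients inherit it from the wells. Omitting oleic acid roughly doubles this drug's fasted S. Standard-media coefficients overestimate fasted exposure and underestimate the meal's effect, while fed predictions barely differ.

Is success assured? You can rely on the solubility drop, and on the fit still missing fed pH dependence. Better fasted prediction is known retrospectively in SIVA and Simcyp, and isn't established for your script. Make the supplemented pair your starting input.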